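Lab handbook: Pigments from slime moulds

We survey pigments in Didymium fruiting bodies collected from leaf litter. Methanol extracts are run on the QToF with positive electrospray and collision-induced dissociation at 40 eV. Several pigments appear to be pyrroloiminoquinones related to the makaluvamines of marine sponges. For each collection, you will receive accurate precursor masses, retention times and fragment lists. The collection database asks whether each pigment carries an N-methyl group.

Base the entry on the precursor formula and core fragments. Losses of •CH₃ (15.0235 Da) and CH₄ (16.0313 Da) look like a shortcut, but methyl-free makaluvamine I gives both, apparently by rearranging its core. The departing formula is the same as for a real methyl, so narrower tolerances cannot help.

1. Measure mass bias on known compounds, because a systematic offset can produce wrong formulas.

2. Establish the class, because it determines which ions to compare. HCN and CH₃NO losses suggest unbranched makaluvamines, while CO losses from similarly small compounds suggest damirones. Fragments at m/z 249–251 suggest discorhabdins, and one near 211.04 suggests tsitsikammamines.

3. Look for an extra CH₂ (14.0157 Da) over the unmethylated parent in both the precursor and fragments retaining the core. This step matters most, because it shows that an additional carbon exists and stays with the core. The protonated makaluvamine core moves from 188.0818 to 202.0975. The tsitsikammamine marker moves from approximately 145.03 to 159.05.

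4. Account for other substituents, because they also move peaks. Each retained bromine adds 77.9105 Da, and an additional carbon may belong to O-methyl, S-methyl or a side-chain remnant.

5. Enter "putative N-methyl" when formula and shifted fragments agree, or an N-methyl reference spectrum matches. Enter "putatively unmethylated" when equivalent evidence supports a methyl-free pigment, even one that loses •CH₃. Leave the rest unassigned so that guesses do not become records.

6. Confirm that these criteria separate makaluvamine I and A standards on our instrument, because they rest on limited, mostly putative annotations. Use methyl-loss intensity only if several standards of each kind separate cleanly within the class.

Report a methyl position only with NMR or a standard matching in retention time and spectrum. Discorhabdins have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines lack the markers above.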